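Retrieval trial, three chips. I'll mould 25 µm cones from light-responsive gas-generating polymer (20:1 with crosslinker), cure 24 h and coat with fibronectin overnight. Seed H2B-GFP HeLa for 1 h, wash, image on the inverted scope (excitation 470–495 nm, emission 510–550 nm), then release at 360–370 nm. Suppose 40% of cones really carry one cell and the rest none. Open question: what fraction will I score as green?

A wrong count could reproduce on all three chips if the cones themselves looked green, since agreement between chips would not reveal a property of their shared material. A light-responsive polymer contains a chromophore, and its cure products might also fluoresce. To change the score, that glow would have to swamp a nucleus or be mistaken for one. However, the polymer is triggered at 360–370 nm, while imaging uses 470–495 nm, more than 100 nm longer, where a near-UV absorber should be excited only weakly. The light path through a cone is short, and H2B-GFP is concentrated in a bright nucleus roughly 10–15 µm across. Some background is plausible, but it should follow the cone's outline and repeat across the array, leaving nuclei distinguishable. The formulation's actual brightness is not given, so this is an expectation that a cell-free region can readily confirm.

A second unseen error would be losing cells during imaging through premature gas generation, which would make occupancy look low. That also requires appreciable absorption of blue light. The same wavelength separation makes it unlikely during brief exposures, and the deliberate UV step comes only after scoring.

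Finally, an inverted microscope views the cells through the polymer, so the cones may refract light or place nuclei above the chosen focal plane. At this scale, that should blur or dim a nucleus without hiding it, provided the focus is set at the cells. A few dim or non-expressing cells could lower the count slightly.

The likeliest score is therefore about 40% of cones, perhaps a little less. Score a cone as green when it carries a nucleus-shaped signal above the empty-cone background, setting that threshold on coated, cell-free cones at the same exposure, and complete the imaging before any UV illumination.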